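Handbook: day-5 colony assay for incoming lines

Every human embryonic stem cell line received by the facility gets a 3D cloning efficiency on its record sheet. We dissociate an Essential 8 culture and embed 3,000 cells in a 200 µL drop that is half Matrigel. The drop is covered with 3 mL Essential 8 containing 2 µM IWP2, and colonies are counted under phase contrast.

1. Supplement all seeding medium with 1% (w/v) serum albumin plus 10 µM Y-27632. Without albumin, which E8 omits, thinly embedded cells die despite the inhibitor, and the line scores too low.
2. Remove only the albumin after one day, since its job is to support seeding.
3. Run triplicates of the pair, each additive separately, and 10% CloneR. The pair should rival CloneR, but experience elsewhere is inconsistent, so verify this.
4. Record 100 × day-5 colonies / 3,000 beside each recipe, because efficiency depends on the medium.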